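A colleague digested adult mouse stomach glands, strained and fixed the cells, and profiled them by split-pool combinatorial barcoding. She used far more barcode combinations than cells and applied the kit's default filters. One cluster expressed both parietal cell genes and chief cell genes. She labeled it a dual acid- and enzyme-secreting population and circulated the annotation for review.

The label is premature. Two gland cells that remain joined travel through every barcoding round together, however many combinations are available. Such attachment can bring estimated epithelial doublet rates near 30%. For each sample, she should blend the mean normalized parietal and chief profiles equally and correlate the blend with her cluster. A value of 0.99 or more, above either parent's, suggests pairs. If counts also exceed both parents, unique markers are absent, and DoubletFinder calls gather there, she should exclude it as putative doublets. Otherwise, the label still needs confirmation by staining intact glands.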